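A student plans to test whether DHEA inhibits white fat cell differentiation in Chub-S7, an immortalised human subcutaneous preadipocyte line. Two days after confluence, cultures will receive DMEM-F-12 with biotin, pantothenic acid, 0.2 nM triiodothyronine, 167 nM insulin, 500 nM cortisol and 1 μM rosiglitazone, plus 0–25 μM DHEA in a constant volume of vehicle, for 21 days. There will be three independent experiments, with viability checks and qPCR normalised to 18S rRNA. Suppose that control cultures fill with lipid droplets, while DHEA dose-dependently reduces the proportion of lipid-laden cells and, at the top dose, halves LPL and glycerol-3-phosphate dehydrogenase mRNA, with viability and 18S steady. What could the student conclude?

My first question is whether these cultures still represent white fat after three weeks in rosiglitazone. Sustained PPARγ activation can induce UCP1 and other beige features in human adipocytes, so the concern has a basis. But these cells come from subcutaneous white fat, rosiglitazone is a standard aid to differentiating human preadipocytes, and every well gets the same amount. To overturn the reading, DHEA would have to be diverting cells into a beige fate while appearing to block differentiation. Beige adipocytes still contain lipid droplets and express LPL and glycerol-3-phosphate dehydrogenase well, so that switch would be a poor explanation for fewer lipid-laden cells together with a fall in both markers. Some beige character is possible, but I don't think it changes the answer.

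I also wonder whether DHEA might simply leave fewer or sicker cells, since it can slow proliferation at micromolar concentrations. Here, though, treatment begins after confluence, viability holds, and the readouts are a proportion of cells and transcripts relative to a steady reference. Halving the markers through selective loss of adipocytes would take substantial death or detachment, and nothing described points that way. The constant vehicle volume also excludes solvent as the cause of the dose response.

So I would let the student conclude that DHEA dose-dependently inhibits adipogenic differentiation of Chub-S7 cells, a human white preadipocyte model, under these conditions and without evident toxicity. The morphology and the two markers support one another, with marker expression roughly halved at 25 μM. I would keep the claim at that level, because the experiment doesn't distinguish DHEA from its metabolites or identify a mechanism, and the top dose is far above the nanomolar concentrations of unconjugated DHEA in blood.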